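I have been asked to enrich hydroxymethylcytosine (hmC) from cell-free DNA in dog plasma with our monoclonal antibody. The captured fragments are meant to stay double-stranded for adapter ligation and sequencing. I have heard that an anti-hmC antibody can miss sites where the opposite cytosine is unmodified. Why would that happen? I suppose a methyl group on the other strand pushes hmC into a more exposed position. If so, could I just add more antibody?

My explanation is only a guess, because nobody knows why the opposite cytosine matters. The behaviour itself is clear. On short duplexes, the polyclonal Active Motif 39769 binds hmC across from methylcytosine (mC) or hmC, but barely binds hmC across from C, even at 1:100. I therefore cannot count on extra antibody. It barely binds mC/mC either, so it passes the customary specificity test.

That pattern is not established for our monoclonal or for plasma DNA. Some monoclonals also bind single-stranded hmC yet fail on an hmC/mC duplex even at 1:10. Fully denaturing the DNA first would remove the partner's influence, but our ligation needs duplexes, so I will test the reagent before committing samples.

First, I will use one labelled hmC strand to make both hmC/C and hmC/mC duplexes. I will anneal 1.5 µM labelled strand with 2.5 µM unlabelled partner, since leftover labelled strand could bind and pass for duplex binding. The labelled hmC strand alone will be my positive control, and an mC/mC duplex my negative.

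Next, I will incubate 750 pM of each probe with 3.4 µM nonspecific competitor and our working antibody concentration overnight at 4°C, then run a native gel. If both hmC duplexes shift completely, I will dilute the antibody and repeat, because saturation could conceal a preference.

If nothing binds, including the single strand, I will troubleshoot the antibody and assay. If the two hmC duplexes give clear, equal, partial shifts with little mC/mC binding, the bias is absent in that context, and I will move on to a pilot capture. If they bind unequally, or only the single strand binds, I will abandon duplex capture with this antibody. In that case I will ligate the adapters first, fully denature the DNA before adding antibody, and amplify the captured strands afterwards.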